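Pooled editing of essential bacterial genes is meant to reveal which mutations a cell can tolerate. Variants still detected by sequencing are counted as survivors. Yet doomed cells persist for a while, probably on surplus enzyme capacity, so early samples exaggerate tolerance, and more for some genes than others.

Plant geneticists face a similar difficulty when judging DNA repair by microscopy. Broken chromosomes can appear sound during the first meiotic division, probably because they are still tied to their sisters, and fragment only in the second. In each field, looking right comes more easily than working.

**Worked case**

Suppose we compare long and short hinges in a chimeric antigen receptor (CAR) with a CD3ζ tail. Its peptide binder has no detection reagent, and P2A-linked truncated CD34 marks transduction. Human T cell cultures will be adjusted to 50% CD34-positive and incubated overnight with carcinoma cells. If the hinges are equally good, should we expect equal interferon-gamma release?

That expectation rests on another outward sign. A CD34-positive cell, like a detectable variant or an unbroken-looking chromosome, may lack what it needs to function. If receptor is scarce in one culture, that culture will respond less and its hinge will take the blame. A CAR can be nearly absent despite good marker staining in just one of two related constructs. The reason and frequency are unknown, so we cannot predict which, if either, will suffer.

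Sampling later helps with bacteria and plants, but here we must measure a different molecule. Before adjusting the cultures, around day five, blot lysate from five million cells of each for CD3ζ, beside untransduced controls. Quantify the CAR band above the endogenous 16 kDa chain, relative to loading and CD34-positive fraction. Normalize on CD34 only if these values are similar. Where the band is weak, sequence the construct and test it without its marker cassette.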